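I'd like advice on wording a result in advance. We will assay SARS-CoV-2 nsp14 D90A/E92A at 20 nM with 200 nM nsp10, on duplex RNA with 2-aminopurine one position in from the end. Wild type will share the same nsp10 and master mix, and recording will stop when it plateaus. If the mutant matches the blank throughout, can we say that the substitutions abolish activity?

A reviewer's first thought might be bad nsp10 or missing magnesium, but a working wild type from the same mix answers that. My concern is that the fast sample decides how long you watch the slow one. When a signal needs successive steps, it begins with a delay, and slowing those steps stretches the delay. Over a short window, slow and stopped look alike.

Your reporter is released only by the second excision. A weakly active mutant could still be in its lag when wild type finishes, so you would overstate the defect. Anyone who later saw it rise might then wrongly assume their protein was dirty.

This particular mutant is disputed. In the presence of nsp10, it can produce a delayed, gradual 2-aminopurine signal. Elsewhere, FRET and gels reveal no activity at far higher concentrations than yours. The cause of the difference isn't known, and your preparation may really stay flat.

To find out, keep recording well beyond the plateau, and include 100 nM mutant with 1 µM nsp10. Check that preparation on a gel as well. If a rise appears, test each separately purified subunit alone against the mixture at matched concentrations before blaming RNase. A comparable rise from one suggests contamination, whereas a need for both supports intrinsic activity, subject to possible wild-type carryover. If nothing appears, write "no activity detected", and give the substrate, concentrations, duration and detection limit.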